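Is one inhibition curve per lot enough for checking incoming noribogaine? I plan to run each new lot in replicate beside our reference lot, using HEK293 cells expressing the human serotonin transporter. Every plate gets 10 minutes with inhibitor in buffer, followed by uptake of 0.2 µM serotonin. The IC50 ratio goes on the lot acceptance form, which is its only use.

Best answer: Yes, that is enough. Extra curves matter when you want to assign a mechanism or carry an IC50 over to other serotonin conditions. Despite showing no detectable KM change, noribogaine is about threefold more potent with high serotonin present through preincubation and uptake.

Your lots all meet the same serotonin concentration on the same schedule, and you only compare them with each other, so that effect cannot distort the ratio. Write the conditions on the form, run the assay as planned, and accept lots that fall within your usual limits.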